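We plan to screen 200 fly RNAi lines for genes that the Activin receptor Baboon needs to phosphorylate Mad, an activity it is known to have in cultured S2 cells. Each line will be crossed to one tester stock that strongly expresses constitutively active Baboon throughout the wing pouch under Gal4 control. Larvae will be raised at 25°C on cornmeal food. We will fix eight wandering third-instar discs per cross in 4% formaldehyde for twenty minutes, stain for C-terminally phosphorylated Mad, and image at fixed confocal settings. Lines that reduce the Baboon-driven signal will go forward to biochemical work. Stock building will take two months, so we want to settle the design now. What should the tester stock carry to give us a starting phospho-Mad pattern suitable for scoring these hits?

The obvious tester carries just a pouch Gal4 driver and activated Baboon. But would the phospho-Mad I saw actually come from Baboon? The disc already has a central pattern produced by Dpp through Thickveins, and the antibody cannot tell which receptor added the phosphate. I need a clear signal beyond that pattern.

Does the S2 activity guarantee one? It shows that Baboon can phosphorylate Mad, but in the disc the receptor also meets its preferred substrate, dSmad2, encoded by Smox. That substrate can compete with Mad, and once activated it drives transcription and can occupy shared partners such as Medea. Strong receptor expression might overcome the competition, but it also maximises dSmad2 signalling. The simple tester therefore risks showing little extra phospho-Mad, or even a weakened native pattern, leaving nothing useful to suppress.

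Would removing Thickveins help? It would lower the background, but compromise pouch growth and survival while leaving the competitor in place. Extra Mad would amplify the Dpp response too. Depleting dSmad2 addresses the competition directly and should reveal Baboon's activity in the lateral pouch, where native phospho-Mad is low. The cost is that I would miss genes acting through dSmad2, which seems acceptable for this question.

I would build the tester with nubbin-Gal4, UAS-activated Baboon and UAS-Smox RNAi, maintained over a Gal80-bearing balancer so that the transgenes stay quiet until outcrossing. I would score lateral pouch nuclei in non-balancer larvae, against a neutral hairpin cross carrying the same number of UAS constructs.

I expect ectopic phospho-Mad across the pouch, with specific hits removing the lateral signal while sparing the central Dpp pattern. I am fairly confident of the direction, but less sure of the strength. While stock building starts, I would therefore stain discs from quick crosses expressing activated Baboon, Smox RNAi, both or neither, to confirm that the combination gives a scorable, Baboon-driven signal.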